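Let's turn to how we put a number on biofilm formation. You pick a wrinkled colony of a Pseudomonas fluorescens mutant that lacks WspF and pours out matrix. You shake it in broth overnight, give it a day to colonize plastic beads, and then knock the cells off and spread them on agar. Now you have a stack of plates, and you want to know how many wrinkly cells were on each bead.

Something like a third of those colonies may be smooth. Two days can be enough, probably because mutants that abandon costly matrix grow faster, and they get onto beads too. Call everything wrinkly, and you could overshoot by half.

So disperse the clumps, plate the inoculum as well as the harvest, and count each type separately. Divide smooth by total at both stages to see when the mixture developed. Then multiply total CFU per bead by the harvest's wrinkly proportion. My one-third figure has limited support, so always measure your own.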